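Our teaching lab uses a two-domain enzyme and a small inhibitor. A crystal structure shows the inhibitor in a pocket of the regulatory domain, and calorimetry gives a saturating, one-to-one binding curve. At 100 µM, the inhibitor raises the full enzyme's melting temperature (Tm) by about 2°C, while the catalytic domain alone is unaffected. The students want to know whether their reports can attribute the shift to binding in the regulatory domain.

Anything that binds folded protein more than unfolded protein raises Tm. For one site present only in the folded state, free ligand at concentration L multiplies the folded-to-unfolded ratio by (1 + L/Kd). For small shifts, it follows that

ΔTm ≈ (R × Tm²/ΔH) × ln(1 + L/Kd),

where R is the gas constant, Tm is in kelvin, and ΔH is the unfolding enthalpy. Deleting the site removes this term.

Weak contacts on a hydrophobic domain contribute similar terms, which also vanish on deletion. When the site is unknown, a 1–2°C shift therefore calls for a concentration-matched detergent on every construct and independent evidence of saturation. Detergents move Tm in either direction and reports are mixed, so anyone mapping a new site should check their own protein's response.

Here, however, the structure already locates the inhibitor, and calorimetry establishes stoichiometric binding. No detergent run is needed. The students should subtract vehicle Tm from inhibitor Tm for each construct, report the replicate uncertainty, and attribute the shift to the regulatory domain.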